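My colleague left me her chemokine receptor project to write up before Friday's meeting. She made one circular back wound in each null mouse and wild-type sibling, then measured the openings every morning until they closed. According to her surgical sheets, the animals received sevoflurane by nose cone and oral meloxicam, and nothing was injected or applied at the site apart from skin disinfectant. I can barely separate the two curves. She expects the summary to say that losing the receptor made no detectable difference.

First I check what went into the skin, because that decides how I read the overlap. Her sheets show an inhaled anaesthetic and an oral analgesic, with no local anaesthetic.

Had she infiltrated bupivacaine, I would want a repeat without it. It can slow the first days of healing enough to hide a real genotype gap, even with identical dosing and an unchanged closing date. That finding is inconsistent across labs, so I would have tested it against saline. Here that cause is absent, and I can analyse her experiment as planned.

I will express each morning's area as a fraction of day 0, take the mean of each neighbouring pair of days, and add those means. Each mouse gets one total for days 0–5 and another for the full course. Then I will calculate the null-minus-wild-type differences and their confidence intervals.

If those are narrow and sit around zero, her summary stands: receptor loss had no detectable effect on closure in this strain under this protocol. The drugs go in the methods as usual.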